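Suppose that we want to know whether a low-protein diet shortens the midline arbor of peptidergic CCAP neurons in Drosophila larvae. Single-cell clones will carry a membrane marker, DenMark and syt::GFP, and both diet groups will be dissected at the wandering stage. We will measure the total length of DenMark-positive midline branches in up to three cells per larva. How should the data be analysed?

Slower development on poor food is the obvious concern, but the groups are matched by stage.

The design also resembles those in which one marker represents several forms of a target, so that any form it misses is declared absent. In CCAP cells, syt::GFP probably labels mainly dense-core peptide vesicles. A DenMark-rich arbor can thus appear to lack output while making clear-vesicle synapses, even when other branches shine.

For that to distort a result, however, something must depend on the missing signal. Here branches qualify by position and DenMark, and the endpoint is length. Undetected outputs may well lie along them, but finding every one would neither add nor remove a micrometre.

Analyse the lengths in the ordinary way. Trace the branches blind to diet, average the cells within each larva, and treat larvae as the replicates. Report the difference in midline arbor length between diets with its confidence interval.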